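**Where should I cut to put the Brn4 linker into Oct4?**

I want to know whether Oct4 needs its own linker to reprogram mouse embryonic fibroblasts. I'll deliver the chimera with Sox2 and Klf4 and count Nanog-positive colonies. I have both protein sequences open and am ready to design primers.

Most people would exchange equal numbers of residues, counting back from the homeodomain. But if the donor's basic cluster is longer, that imports a cluster arginine as "linker", which may make a weakened Oct4 look dead.

Instead, mark each protein's entire run of arginines and lysines. Align both ends, putting a gap inside the shorter run. End Brn4 just before its run and keep all of Oct4's, even if the protein's length changes. Evidence is limited to one paralog pair, so test any disputed residue both ways at matched expression.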